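Nanovials are meant to reveal how much antibody each cell secretes, by holding cells in tiny open particles that capture their output. During loading, however, antibody crosses the shared liquid and sticks in other vials, so idle cells appear active. Finding a product somewhere does not establish that it was made there, if it had a chance to travel. We ask imaging users to bear this in mind with requests like the following.

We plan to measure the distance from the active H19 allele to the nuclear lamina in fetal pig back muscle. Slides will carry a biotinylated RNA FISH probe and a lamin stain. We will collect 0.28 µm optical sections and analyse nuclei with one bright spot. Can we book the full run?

Please book a pilot first. Your allele is the secreting cell, and its RNA is the antibody. In this tissue most single H19 spots lie away from either locus, probably through movement, so you could wrongly place the gene at the lamina or away from it. Nanovial users can intercept strays with a blocker, but your fixed cells already hold the RNA where it lies.

Until spot and locus are shown to coincide, your distances describe RNA alone. Develop the RNA signal with tyramide, permeabilize again, denature, and hybridize a DNA probe in another colour. In nuclei showing both alleles, measure from each spot to the nearer one, accepting about 1 µm. If many are distant, as we expect, abandon H19 RNA as the allele tag.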